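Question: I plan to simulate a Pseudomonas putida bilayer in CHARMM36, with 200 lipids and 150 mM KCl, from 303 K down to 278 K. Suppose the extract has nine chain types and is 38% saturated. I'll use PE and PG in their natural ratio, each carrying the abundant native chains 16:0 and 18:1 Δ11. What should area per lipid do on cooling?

Best answer: You are letting two common components represent a varied population. That shifts the proportions, and it probably makes packing easier too, since molecules of similar shape fit together better than assorted ones.

Here, one palmitoyl per lipid raises saturation to 50%, and seven chain types vanish. Area should decline steadily at first, but may drop sharply at the cold end, suggesting a transition that the extract doesn't have. This can happen in E. coli models, though results differ between labs, so for your organism it is only a suspicion.

Keeping just the dominant native chains can over-order a bilayer, and I would make two changes. Restore 38% saturation by giving 24% of your lipids two kinked chains. Then try non-native oleoyl, 18:1 Δ9, in place of Δ11, because a bend nearer mid-chain disrupts packing more and can offset the lost variety. Check area, thickness and trans dihedral fraction against a full-composition model at several temperatures, with microsecond replicates at 278 K. A suitable mixture should match both values and slopes.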